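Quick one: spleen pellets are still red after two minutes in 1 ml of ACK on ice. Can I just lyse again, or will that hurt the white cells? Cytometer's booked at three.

Yes, lyse again. One more short round will do the white cells very little harm. The first probably fell short because 1 ml on ice is mild for a whole spleen, and ACK works faster at room temperature.

If the cells are still in ACK, dilute and spin them first. Remove the supernatant, flick the pellet until it is fully loose, and resuspend in 3 ml of room temperature ACK per mouse spleen. Leave it for two minutes, swirling once or twice, then fill to 15 ml with cold PBS containing 2% serum, or your usual staining buffer. Spin at 300 to 400 g for five minutes, resuspend in cold buffer, and pass through a 70 µm strainer to remove the stringy clumps. Count after this step, since you will lose a few cells. The whole thing takes about 15 minutes.

What hurts white cells is prolonged exposure, so have the buffer ready and work in batches small enough to quench on time. If you are comparing counts or frequencies between spleens, give them all the second round.

A cream or faintly pink pellet is fine, as is a thin red rim. If it stays just as red, suspect the ACK and replace it before your next experiment, but skip a third round today. You can exclude the remaining red cells by gating on CD45 if it is in your panel, or reasonably well by their low forward scatter, taking care not to clip the small lymphocytes. Include your viability dye, and set the stopping count on live leukocytes so that red cells don't use up your events.

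Allow about 45 minutes for surface staining and washes, so starting by a quarter to two leaves you a little slack. If you are tighter than that, make the antibody mix and compensation controls during the spin.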